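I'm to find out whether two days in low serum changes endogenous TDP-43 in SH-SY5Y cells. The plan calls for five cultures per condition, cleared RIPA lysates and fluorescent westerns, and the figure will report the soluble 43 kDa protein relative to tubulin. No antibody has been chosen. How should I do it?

This protein comes in several forms, and a reagent proven on one can overlook another. Fly ovaries from hybrids can look empty because a germ cell antibody recognises only one parent species' version of its target.

That would hurt me only if I needed the overlooked form. The usual polyclonal, Proteintech 10782-2-AP, can miss the scarce 35 kDa fragment, for unknown reasons. Labs differ on this, so for fragment work I'd start with Abcam ab57105 and check the vehicle lanes.

But my figure concerns the 43 kDa protein alone, which both antibodies detect. I'll use the usual polyclonal, keep the band unsaturated, subtract local background and divide by tubulin.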